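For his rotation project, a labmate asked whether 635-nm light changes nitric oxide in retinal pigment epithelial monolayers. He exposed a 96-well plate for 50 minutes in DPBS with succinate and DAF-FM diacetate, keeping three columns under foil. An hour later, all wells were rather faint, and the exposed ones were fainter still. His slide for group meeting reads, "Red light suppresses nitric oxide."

That headline would present a possibly buffer-specific decrease as a general property of red light. On succinate, these cells can lose about a fifth of their signal after illumination, whereas pyruvate favors a modest gain and no fuel gives no change. Before touching the dose, he should rerun the plate with 8 mM sodium pyruvate, succinate and unsupplemented DPBS, judging each against its own foil controls. The evidence for this reversal is narrow, which makes checking worthwhile. Pyruvate should be his routine condition, and every conclusion should name the fuel.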